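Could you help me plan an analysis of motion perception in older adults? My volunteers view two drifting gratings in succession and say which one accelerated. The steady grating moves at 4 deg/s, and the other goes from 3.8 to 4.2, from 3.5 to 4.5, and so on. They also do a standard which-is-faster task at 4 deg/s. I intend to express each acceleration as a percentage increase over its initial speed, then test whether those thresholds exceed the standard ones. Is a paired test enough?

Pairing is sensible, but change the scale first. Your 3.5-to-4.5 trial would count as a 29% increase, yet a volunteer can get it right by noticing that one grating finishes at 4.5 and the other at 4. That difference is 12.5%. Your percentages could thus manufacture a deficit in someone whose sensitivity is identical across tasks.

Refit each person's acceleration data against d, the final speed minus 4. Fit their standard data against Δ, the test speed minus 4. Take both thresholds at one accuracy level and plot d/4 next to Δ/4.

Then average log(d/Δ) across volunteers, compute its confidence interval, and convert back to ratios. Assuming the same independent Gaussian noise in every speed estimate, expect 1 from comparing final speeds and 0.71 from comparing the changes within intervals. Even the latter, better strategy looks 1.41 times worse when scored by the entire jump. An interval wholly above 1 suggests a difficulty beyond scoring.

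Show the entire jump separately, clearly labelled. There is little firm evidence on which cue people use. To check, vary base speeds between intervals enough to make start and end comparisons useless.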